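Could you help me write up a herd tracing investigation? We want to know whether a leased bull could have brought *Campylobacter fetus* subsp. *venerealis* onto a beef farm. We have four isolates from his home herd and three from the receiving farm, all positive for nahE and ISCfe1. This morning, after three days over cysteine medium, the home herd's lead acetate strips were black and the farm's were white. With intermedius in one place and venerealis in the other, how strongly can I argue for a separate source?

Writing this up now could clear the bull on the strength of a biovar difference that does not exist. Roughly one intermedius isolate in five still looks negative on day three. Your three farm isolates could also be a single slow strain, so their agreement offers little reassurance.

1. Notify both owners of the infection, leaving the farm's biovar pending.
2. Give those cultures two more days at 37 °C in a sealed microaerobic jar, with an uninoculated tube to reveal contamination. Most slow strains show themselves by then, and blackening means intermedius.
3. Test any that stay white by L-cysteine transporter PCR, or run it today to avoid waiting. Intermedius gives 714 bp and venerealis gives 310 bp. This check matters because the five-day reading has had little validation and still misses a few isolates.
4. Where a white strip accompanies 714 bp, assign intermedius and disclose both results, including the incubation time.

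Only then compare the herds. A confirmed difference supports a separate source, within the limits of your sampling. A match leaves the bull a candidate without proving transmission.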